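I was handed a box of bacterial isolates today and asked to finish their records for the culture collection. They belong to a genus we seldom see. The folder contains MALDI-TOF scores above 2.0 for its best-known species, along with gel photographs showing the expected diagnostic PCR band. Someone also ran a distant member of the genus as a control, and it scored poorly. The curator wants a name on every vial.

That control is tempting, but it was an easy one to reject. A sister species could share most peaks and the primer sites, and without its own library entry it could pass as the familiar organism. So I need to read the library's species list first. If the closest relatives are absent, the vials get the genus plus "sp.", and the presumed species goes in the notes.

To go further, I will compare nearly full-length 16S with type strains, remembering that 98% identity can still span two species. Then I will concatenate aligned *groEL*, *recA* and *gyrB* sequences for a bootstrapped maximum-likelihood tree containing type strains and confirmed isolates. Only membership within a cluster earns a name. Anything doubtful needs average nucleotide identity in both directions, judged against the 95–96% boundary.

I cannot say how often these matches mislead, because the evidence is slight and other labs disagree. I will find out how our system behaves by adding confirmed spectra and seeing whether the nearest relative separates in both scores and a dendrogram.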